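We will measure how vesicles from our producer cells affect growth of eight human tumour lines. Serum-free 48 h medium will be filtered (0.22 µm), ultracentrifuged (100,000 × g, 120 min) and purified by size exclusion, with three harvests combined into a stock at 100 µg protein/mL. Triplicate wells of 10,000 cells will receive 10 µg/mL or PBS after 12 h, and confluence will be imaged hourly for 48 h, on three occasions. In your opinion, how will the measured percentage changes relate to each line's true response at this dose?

The preparation suits the question. Serum-free collection avoids bovine vesicles, size exclusion removes most soluble protein, and pooling gives every line the same material. Dosing from this stock replaces a tenth of the medium with buffer, but an equal volume of PBS does the same to the controls, so that dilution should not appear as a vesicle effect.

The point that most needs weighing is that confluence has a ceiling. If these are 96-well plates, 10,000 attached cells will cover roughly 15 to 45% of the surface, depending on their size. A line that doubles daily will expand about fourfold during imaging, so large or fast-growing cells could fill the well before the end. Treated and control wells would then converge, and a comparison made only at 48 hours would understate the response. In larger wells, this is unlikely to arise.

Hourly imaging already provides what is needed to handle this. Normalise each well to its confluence at dosing, and compare treated and control curves over the period before either exceeds roughly 80%. Express the effect as a change in growth rate when comparing lines, because the same proportional change in rate produces a bigger endpoint difference in a faster line. The images will also show any marked change in spreading, without which area is a reasonable measure of growth. Average the triplicates and treat the three occasions as the replicates, bearing in mind that they describe one pooled stock.

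Read over the growing part of the curves, the measured percentage changes should follow each line's true response at 10 µg/mL in both direction and approximate size. Changes of a few percent may be lost in scatter, but substantial stimulation or inhibition should be estimated fairly.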